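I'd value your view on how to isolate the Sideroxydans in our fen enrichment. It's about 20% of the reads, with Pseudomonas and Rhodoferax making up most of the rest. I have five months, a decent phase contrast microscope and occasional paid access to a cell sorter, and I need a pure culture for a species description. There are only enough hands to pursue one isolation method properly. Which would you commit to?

I'd commit to dilution to extinction in liquid medium. At 20% of reads, Sideroxydans is within reach, and omitting agarose removes food for its companions. Sorting is a bigger gamble because cells stick to minerals and each other, and may not survive.

Use bicarbonate-buffered mineral medium matched to the fen's major ions, with vitamins, at your enrichment's pH and temperature, about 1% headspace oxygen, and 0.2 to 0.5 mM ferrous chloride. Replenish iron and gas every day or two. Disperse a young culture, count it, and inoculate 20 to 30 tubes each at roughly ten, one and 0.3 cells per tube. Allow three to four weeks, and judge growth by cells under the microscope, since sterile tubes rust too. Screen positives by Sanger sequencing of 16S, then take the best through two more rounds. That leaves about two months for setbacks and purity checks.

If that's too much feeding, use an air headspace and a slanted FeS plug on a plain agarose base. Leave a bare shelf beside the plug, or cells sink with their oxides onto nearly anoxic FeS. Test your enrichment this way first, as it may prefer less oxygen than the shelf gets.

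Demonstrate purity with deep sequencing and no growth on R2A or dilute broth over three weeks. Watch Rhodoferax especially, since some oxidize iron and plates may miss them.

If round one yields only mixtures, repeat from the richest. If Sideroxydans never grows alone, add 10% spent enrichment medium filtered at 0.1 µm. Keep the parent culture going, and contact culture collections now, because valid publication under the ICNP requires deposits in two countries and these can take months.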